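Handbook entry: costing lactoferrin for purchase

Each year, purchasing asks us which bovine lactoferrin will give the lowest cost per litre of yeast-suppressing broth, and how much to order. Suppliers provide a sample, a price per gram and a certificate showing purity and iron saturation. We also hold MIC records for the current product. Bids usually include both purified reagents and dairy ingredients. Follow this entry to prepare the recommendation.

1. Profile every lot by SDS-PAGE at 2 and 100 μg per lane, confirming by MALDI-TOF. Overloading exposes minor fragments that certificates miss. Intact material may need around 16 times the dose of fragment-rich powder with similar free binding capacity, which can outweigh the price difference.
2. Prepare three portions per lot to separate iron from source. Leave one untreated. Dialyse another against pH 3 citrate, then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse.
3. Remeasure protein, because dilution mimics lost potency, and check iron by ICP-MS.
4. Determine MICs together, up to 1,024 μg/ml. Differences within lots show how much iron matters. Gaps above twofold between depleted lots show that an iron specification alone cannot secure potency.
5. Multiply the untreated MIC, expressed as grams of powder per litre, by price per gram to rank bids. Multiply your validated working dose by annual volume to size the order.
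6. Retest each delivery in the actual broth, because the link between fragments and potency is correlational and rests on few products.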